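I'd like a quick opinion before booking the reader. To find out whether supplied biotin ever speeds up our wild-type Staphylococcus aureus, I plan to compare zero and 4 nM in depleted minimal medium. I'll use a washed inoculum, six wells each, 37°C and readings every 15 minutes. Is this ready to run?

You ask whether something ever helps, but sample only the setting in which life is easiest. A process with capacity to spare can be assisted without any visible gain. Fungal variants that secrete more enzyme, for instance, can look just like their parent when young, probably because the improved machinery only counts once secretion is heavy.

At 37°C, your cells' biotin synthesis may have that spare capacity, and matching curves would lead you to answer "never" too soon. Supplied biotin can give no advantage there and yet raise the growth rate by about half at 30°C. Extra demand from membrane adjustment is one unproven explanation.

So change the booking. If you get just one run, use 30°C and reserve about 40 hours, starting from OD600 0.0001. Since not every lab sees this pattern, it is better to check it with runs at 30°C, 37°C and a temperature above the optimum. Fit each exponential phase, and give the temperature beside every doubling time.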